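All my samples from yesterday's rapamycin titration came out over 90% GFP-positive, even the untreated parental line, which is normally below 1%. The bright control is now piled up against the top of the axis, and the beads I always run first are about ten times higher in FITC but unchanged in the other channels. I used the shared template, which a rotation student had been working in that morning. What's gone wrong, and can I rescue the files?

The FITC detector voltage or gain has almost certainly been turned up in the shared template. Beads don't respond to rapamycin, and a laser or fluidics fault would usually affect other channels too. To confirm, compare the FITC setting in yesterday's FCS metadata (usually $PnV or $PnG) with a good run. If they match, check for altered compensation, then a swapped filter.

Whether you can rescue the files depends on how much signal went off scale:

- Percent positive is probably recoverable. Redraw the gate on yesterday's untreated parental cells, leaving your usual fraction positive, and apply it throughout.
- Median intensities are usable within the run if fewer than half the events in that population hit the ceiling and the median is within the detector's linear range. Dividing by the bead shift gives an approximate comparison with earlier runs.
- Clipped events have lost their true intensities, so avoid means. Try extending the axis first, in case only the display is cutting them off.

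If the titration depends on differences among saturated cells, rerun leftover samples at the old setting or repeat it. An incorrect compensation matrix can simply be replaced in software.

Before your next run, restore the setting, save a private template, and draw a target gate for your beads. Warn anyone else who used the shared one, too.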